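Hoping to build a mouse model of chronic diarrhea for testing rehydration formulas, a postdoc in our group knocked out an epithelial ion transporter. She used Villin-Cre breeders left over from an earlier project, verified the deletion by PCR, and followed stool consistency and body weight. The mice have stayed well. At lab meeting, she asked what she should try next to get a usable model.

Most people would first add a dietary challenge or let the mice age. Neither reveals whether undeleted crypts are still supplying cells that absorb salt and water, and her PCR cannot reveal it either.

She should look up exactly which driver she inherited. With Lsd1, for example, Tg(Vil1-cre)20Syr can miss a third or so of the epithelium and give healthy animals, while the fully deleting JAX 021504 gives loose stool and poor growth. Masking is an inference from that one gene, and other groups' experience is uneven, so her own tissue must decide.

Before breeding more, she should immunostain the transporter in Swiss rolls from duodenum through colon in several knockouts, with Cre-negative gut showing where it is normally expressed. In each expressing segment, positive crypts divided by crypts examined should be almost zero. If positive patches recur, she should rebuild the cross with JAX 021504 and validate again. She can then track weight and stool from two weeks and restain at the end. A challenge becomes a sensible next step if fully deleted mice remain well.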